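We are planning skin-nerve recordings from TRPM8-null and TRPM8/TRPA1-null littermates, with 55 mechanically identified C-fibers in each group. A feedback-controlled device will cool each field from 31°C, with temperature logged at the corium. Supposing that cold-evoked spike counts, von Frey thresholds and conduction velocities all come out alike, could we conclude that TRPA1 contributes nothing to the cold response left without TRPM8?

Best answer: Many readers will ask whether both groups get the same stimulus, but feedback control and logging at the tissue take care of that.

My concern is the step from "none among those sampled" to "none in the nerve". A minority can carry a distinctive response and still never turn up. By the rule of three, zero in 55 is compatible with about 5%.

Your matching counts would describe the common, weak responders. TRPM8-null skin also has fibers that fire much harder and adapt rapidly, and mechanical searching can miss them, probably owing to their low numbers. Their von Frey thresholds and conduction velocities are unremarkable, so agreement on those measures offers no reassurance. If the second deletion removes this class, as thin evidence hints, you would have dismissed a real difference.

To support the broader claim, add an ice search to both groups, reserving the mechanical sample for prevalence. Start both searches from 33–35°C, because 31°C may conceal these fibers. Split filaments down to one to five mechanical fields, and hover a 1 cm³ ice cube over the corium without contact. Test at least 100 filaments per genotype, and give isolated responders a controlled ramp. Compare spike count, peak rate, threshold and adaptation separately for each search, and check any apparent loss with a TRPA1 antagonist in the single knockouts.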